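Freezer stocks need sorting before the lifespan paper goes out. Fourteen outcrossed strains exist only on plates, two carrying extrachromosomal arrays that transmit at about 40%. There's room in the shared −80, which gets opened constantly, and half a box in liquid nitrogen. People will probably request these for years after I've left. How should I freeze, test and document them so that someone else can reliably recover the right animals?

Freeze all fourteen now, with working stocks in the −80 and masters in nitrogen. I'd make six vials per strain: one to test, three for the −80 and two for nitrogen, which should fit your half box.

- Confirm genotypes, then grow several clean plates per strain until freshly starved and full of L1s and L2s, which survive best.
- Wash off in S buffer, mix with an equal volume of 30% glycerol in S buffer, and aliquot 1 ml per cryovial. Cool overnight in a foam box at −80, then move the masters. Keep working stocks at the back.
- For the arrays, start from 20 to 30 marker-positive adults per plate and freeze extra vials. Transmission of 40% is fine.
- After a week, thaw each test vial onto a seeded plate. Look for dozens of survivors, recheck genotypes and confirm that arrays reach the next generation. Keep your plates until each strain passes.

Label vials with strain name and date. In a shared spreadsheet, record full genotype, source, outcross number, primers and band sizes, growth temperature, vial positions and thaw results. For arrays, add a marker photo and "pick positives every generation."

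Name a successor who will refreeze before the last working vial goes, and offer the key strains to the CGC, which can then handle requests.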